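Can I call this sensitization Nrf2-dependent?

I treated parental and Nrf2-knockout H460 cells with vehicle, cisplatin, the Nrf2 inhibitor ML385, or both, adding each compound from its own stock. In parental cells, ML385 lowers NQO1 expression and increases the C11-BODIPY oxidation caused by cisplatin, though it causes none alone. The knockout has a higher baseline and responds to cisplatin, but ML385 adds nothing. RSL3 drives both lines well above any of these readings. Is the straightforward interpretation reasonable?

**Best answer:** Yes, your data support Nrf2-dependent sensitization.

This kind of comparison can mislead when the drug must be reduced inside the cell, as with a Pt(IV) complex carrying an inhibitor. Deleting Nrf2 can alter the reductant supply, so the knockout may fail to free the payloads. Findings on that differ between labs, and anyone using such a complex should check uptake and release in each genotype.

You added free cisplatin and free ML385. Cisplatin is already Pt(II), and the inhibitor has no carrier to leave. There is no reductive release for the deletion to slow, so you can use the ordinary analysis.

1. Confirm the loss of Nrf2 protein, if you have not already validated the line.
2. Gate live single cells consistently and calculate the ratio of oxidized to reduced probe for every sample.
3. Show each line's vehicle baseline beside its fold changes, since a higher starting value makes the same increase look smaller.
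4. Within each independent experiment, calculate the inhibitor's contribution as the combination signal minus the cisplatin signal, separately for each genotype.
5. Compare that contribution between genotypes and give a confidence interval. Significance in one line and its absence in the other does not itself demonstrate a difference.
6. Include the RSL3 readings, which show that a further rise in the knockout would have been detectable.

A second clone or Nrf2 re-expression is the usual protection against a clonal quirk.

Because ML385 lowers an Nrf2 target without raising peroxidation alone, describe its role as sensitizing the cells to platinum. If the comparison in step 5 holds, you can write that ML385 enhances cisplatin-induced lipid peroxidation in an Nrf2-dependent manner in these cells. You do not need a release assay to say so.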